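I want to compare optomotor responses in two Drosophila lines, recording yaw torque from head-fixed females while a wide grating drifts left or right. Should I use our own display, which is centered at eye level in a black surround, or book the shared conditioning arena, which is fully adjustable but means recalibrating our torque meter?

A fixed head facing a fixed display receives the stimulus on one part of the eye, and some behaviors depend on which part that is. Your layout would be a poor choice for heat conditioning: on black, eye-level patterns can yield almost no memory despite being discriminated. For unknown reasons, they work better 10–20° above the eye's equator.

That difficulty arises when the score depends on remembering a pattern. Yours is an immediate turning response to a wide grating, which shows no clear dependence on elevation over the usual range. An adjustable arena therefore offers nothing that would repay the recalibration. Use your own display at eye level, mount both lines as usual, and compare their torque responses.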